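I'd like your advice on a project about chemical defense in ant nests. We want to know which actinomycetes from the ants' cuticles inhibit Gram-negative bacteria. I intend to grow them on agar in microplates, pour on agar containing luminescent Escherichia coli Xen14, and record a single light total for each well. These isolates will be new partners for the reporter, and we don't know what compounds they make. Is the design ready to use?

It needs one preliminary comparison, with the reporter added in agar and in broth. Your overlay could turn out to be fine, as format has little influence on how often Xen14 gives the wrong answer. That does not guarantee it will work with your actinomycetes.

With Staphylococcus aureus, errors are markedly more common in agar, and certain potent producers leave a luminous band of survivors along the well wall. The band may reflect poor movement of hydrophobic antibiotics through agar. Its light enters the total and can conceal the inhibition. The tyrothricin producers that cause such bands do not inhibit Xen14, so they cannot tell you how it will respond to a hydrophobic compound that does.

1. Select reference producers active against Xen14, including one whose antibiotic is hydrophobic. Include a quick-growing nonproducer, wells of Xen14 alone, and blanks without it.
2. Grow duplicate panels on agar at 30°C for seven days.
3. Add 100 µL of Xen14 at 5 × 10^5 CFU/mL, using agar for one panel and nutrient broth for the other.
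4. At 24 and 48 hours, measure the totals and take luminescence images. Look especially for dark centers with lit edges.
5. Use broth if it brings the reference producers down to background and keeps the nonproducer comfortably above. The overlay is also reasonable if it passes that test without bands.
6. Screen the ant isolates in triplicate on the same schedule. Count a well as a hit only when it does not exceed the mean blank signal plus four standard deviations of the blanks. Even a nonproducer can come near this limit, so resist loosening it.
7. Challenge the hits in an independent zone assay. Record the remaining isolates as having no detected activity, because weak producers can slip through.

Inoculate the two reference panels now, and hold the ant collection until they have settled the format.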